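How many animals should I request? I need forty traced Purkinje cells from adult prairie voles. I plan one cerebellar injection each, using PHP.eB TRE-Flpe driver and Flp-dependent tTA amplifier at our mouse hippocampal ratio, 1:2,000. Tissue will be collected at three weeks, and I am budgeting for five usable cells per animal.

Your estimate assumes that a dose effective in one population will work in another. Below a cell's own threshold, however, the yield can be nearly zero. A guidance-protein coating that repels some embryonic neurons leaves others apparently unaffected until it is made fivefold stronger. Your driver may be similarly inadequate, so eight voles could yield nothing despite good infection.

Mouse Purkinje cells need about 1:30, or 30–300 times more driver than hippocampus. Voles may differ, so request pilot animals first. Test 1:10, 1:30, 1:100 and 1:1,000 in replicate, with a constitutive marker to verify infection. Change only the driver and keep 60% amplifier, since activation depends nonlinearly on genomes per cell. Then divide forty by the traceable cells per animal at the best ratio.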